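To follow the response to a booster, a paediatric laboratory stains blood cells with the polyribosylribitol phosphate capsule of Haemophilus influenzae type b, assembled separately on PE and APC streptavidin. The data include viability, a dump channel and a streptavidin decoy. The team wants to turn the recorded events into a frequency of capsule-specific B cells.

Each stained B cell has bound a fluorochrome, streptavidin or the polysaccharide. Requiring both colours removes the first kind, and the decoy removes the second. With sialylated capsules, such as those of group B Streptococcus, the third kind includes apparent Siglec binders, making an anti-Siglec-9 pre-block necessary. Polyribosylribitol phosphate has no sialic acid, so that contribution is absent and the ordinary calculation holds. Among live, dump-negative B cells, divide the number that are PE-positive, APC-positive and decoy-negative by the total. No Siglec block is needed.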